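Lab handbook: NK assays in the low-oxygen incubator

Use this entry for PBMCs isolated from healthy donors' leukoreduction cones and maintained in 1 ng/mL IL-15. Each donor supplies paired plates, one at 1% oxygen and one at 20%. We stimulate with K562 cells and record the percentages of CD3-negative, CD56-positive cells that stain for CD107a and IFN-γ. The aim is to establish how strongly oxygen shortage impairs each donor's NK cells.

1. **Book the flow harvest for day 3.** Both responses should then be lower in hypoxia. Waiting until day 7 lets CD107a equalize and the IFN-γ difference reverse. The likely reason for the reversal is that control cells divide and lose cytokine output while hypoxic cells hardly divide. The CD107a change is less well explained.

2. **Seed whole PBMCs.** Enriched NK cultures give K562 ratios near 1 on both days. Antibody-coated targets are a separate case, with reduced day 3 degranulation in either preparation but no clear IFN-γ deficit.

3. **Apply a division-tracking dye before seeding.** This records proliferation without extra cultures.

4. **Pilot days 3 and 7 in a few donors.** The supporting evidence is narrow, and day 3 is not a proven optimum. It also comes from pressurized hypoxic cultures, and pressure can raise degranulation, so our incubator needs its own check.

5. **Challenge for five hours at each plate's assigned oxygen level.** Include wells without targets to measure background in both conditions.

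6. **Calculate a ratio for each donor and marker.** Divide the stimulated-minus-unstimulated percentage at 1% by the same quantity at 20%. Record both values alongside it, because a weakening control raises the ratio even when hypoxic cells have not improved.

7. **If hypoxic IFN-γ is higher, compare matching dye peaks.** A smaller gap among equally divided cells points to proliferation. Do this for donor group comparisons too, since growth differences can resemble differences in oxygen sensitivity.

8. **Measure target death before calling cytotoxicity preserved.** Killing starts falling by day 3 and is still impaired on day 7, despite normal CD107a. Day 7 is suitable for this assay and for proliferation. When cells are scarce, granzyme B staining provides supporting evidence.

9. **Repeat the timing pilot for high-dose IL-15 or feeder-expanded cells.** Both retain more killing capacity in hypoxia, so this schedule may not apply.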